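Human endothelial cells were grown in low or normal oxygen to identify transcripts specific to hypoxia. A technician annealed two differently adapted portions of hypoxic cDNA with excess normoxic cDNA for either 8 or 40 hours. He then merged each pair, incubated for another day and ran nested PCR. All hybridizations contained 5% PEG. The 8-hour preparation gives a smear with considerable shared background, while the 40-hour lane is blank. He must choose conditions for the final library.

**1. What would a quick verdict get wrong?**

It would reject 40 hours as inherently too long, or suggest that thorough subtraction left no hypoxia-specific sequences. More probably, the wanted strands survived but were too dilute to pair after merging. Without duplexes carrying both adapters, suppression PCR has nothing to amplify exponentially. Long first hybridizations help only when the second is pushed harder.

**2. Which change matters most in the repeat?**

He should raise PEG from 5% to 15% on merging, which increases effective strand concentrations and revives annealing. For 10 µl, this takes 4 µl of 40% stock. He should avoid denaturing again and allow 24 hours at 68 °C before diluting, filling in and amplifying. Adding driver or PCR cycles cannot be trusted to replace this step.

**3. What should decide the final conditions?**

The point of failure differs among samples, so he should run both durations with and without the increase. Among those that amplify reproducibly, he should pick the one whose dot blots show the greatest gain of a known hypoxia marker over shared transcripts.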